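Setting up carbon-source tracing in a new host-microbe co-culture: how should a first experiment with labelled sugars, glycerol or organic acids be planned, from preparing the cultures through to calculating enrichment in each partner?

Start with one uniformly 13C-labelled substrate and a short time course, and establish that you can separate the partners before spending tracer. Glucose usually gives the strongest first signal. Assuming adherent host cells and bacteria, I would proceed as follows.

1. Rehearse unlabelled to check viability, substrate consumption and recovery. Aim for roughly 10^8 bacteria and 10^6 host cells per sample, then scale down as sensitivity allows.
2. Adapt the cultures to defined medium, with dialysed serum if needed, and note competing carbon sources such as glutamine and pyruvate.
3. Establish the co-culture, wash and replace glucose with labelled glucose at the same concentration. Test glycerol or neutralised organic acids in separate cultures, starting around 2 to 5 mM (up to 20 mM for glycerol). In Listeria-infected J774A.1 macrophages, even a little glucose can stop glycerol labelling either partner, possibly by blocking host uptake. Other systems may differ, so pilot these tracers with and without glucose. Withdraw it only during labelling, for about six hours at most, and check host viability.
4. Sample three independent cultures at about 2, 6 and, where glucose is present, 24 hours. Include an unlabelled co-culture and each partner labelled alone, where it can grow, and save the medium.
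5. Separate the partners cold by differential centrifugation, first lysing host cells gently if the bacteria are intracellular. Measure carryover by mixing labelled host cells with unlabelled bacteria just before separation.
6. Hydrolyse each fraction in 6 M HCl at 105 °C for 18 to 24 hours, dry thoroughly, derivatise with MTBSTFA and run GC-MS. Protein-bound amino acids keep their labelling during separation. For slow growers or rapid kinetics, use LC-MS of quickly quenched metabolites, although these are harder to assign to a partner.
7. Correct for natural abundance, including the derivatising groups, with software such as IsoCor. For mean enrichment, multiply each isotopologue fraction by its number of labelled carbons, sum, and divide by the number of amino acid carbons in that fragment. Unlabelled controls should come out near zero.

Compare alanine, aspartate and glutamate first, as they report on pyruvate and the TCA cycle. Diaminopimelate, where present, gives a specifically bacterial readout. If neither partner labels, suspect tracer delivery before ruling out use of the substrate. Bacterial label may arrive through host products, so confirm direct use with an uptake mutant.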